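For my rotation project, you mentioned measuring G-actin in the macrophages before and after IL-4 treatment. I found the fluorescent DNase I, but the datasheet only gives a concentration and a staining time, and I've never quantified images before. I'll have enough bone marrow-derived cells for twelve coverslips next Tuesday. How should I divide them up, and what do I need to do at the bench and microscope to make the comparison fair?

Use four untreated coverslips and four with IL-4 (20 ng/mL for 24 hours), fixed together so untreated serves as "before." Keep one unstained per condition for autofluorescence, and give two jasplakinolide (500 nM, 30 minutes), which should lower the signal.

Fix in 4% methanol-free formaldehyde for 15 minutes, permeabilize in 0.1% Triton for 5, block in 1% BSA, and stain from one mix following the datasheet, adding DAPI and contrasting phalloidin.

Code the slides and take stacks of about 50 cells each at identical, unsaturated settings. In Fiji, sum slices, subtract background and outline cells, excluding nuclei because DNase I binds DNA. Record integrated intensity and area, since spreading alone changes brightness. Average per coverslip, and repeat with two more mice before running statistics.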